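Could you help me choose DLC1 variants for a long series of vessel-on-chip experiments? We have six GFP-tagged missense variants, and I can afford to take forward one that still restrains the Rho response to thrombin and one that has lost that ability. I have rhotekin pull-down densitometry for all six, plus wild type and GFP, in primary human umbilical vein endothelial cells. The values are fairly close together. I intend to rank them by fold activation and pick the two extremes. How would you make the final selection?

Hold off on that ranking, because it may mostly order noise. In endothelial cells, even wild-type DLC1 can leave bulk RhoA activation intact while blocking the response at the basal membrane. Working and defective variants could therefore give the same band. Classify them by their effect on the basal pool.

1. Coexpress each variant with dT-2xrGBD, a relocation sensor for endogenous active Rho. Include wild type, GFP alone and catalytically dead R677E. The last can be dominant negative, so it cannot replace GFP.
2. Match seeding density on fibronectin-coated glass and compare cells of similar GFP brightness. Keep the sensor as dim as a clear control response allows.
3. Use total internal reflection fluorescence microscopy to isolate sensor arriving at the bottom membrane. Hold angle and focus constant, and take frames 10 seconds apart from 3 minutes before thrombin until 12 minutes after.
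4. For each cell, calculate F(t)/F0, its background-subtracted mean footprint intensity divided by its own prestimulus average. Fix the comparison at 2 minutes.
5. Pilot the three reference constructs first. Look for a rise of roughly half with GFP and little or none with wild type. That expectation rests on sparse overexpression data, so let your own variability determine sample size.
6. Test the panel in three or more independent experiments. Use footprint tracking, vehicle and an inert membrane marker to catch changes caused by contraction or lifting.
7. Run matching pull-downs with total RhoA blots to see whether any inhibition is local.

For the chips, take one variant that reproducibly flattens the trace like wild type and one that is equally well expressed but rises like the controls. If the panel contains no such pair, do not force one. Avoid breaking ties with nuclear YAP or adhesion growth, since thrombin can drive both despite active DLC1.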